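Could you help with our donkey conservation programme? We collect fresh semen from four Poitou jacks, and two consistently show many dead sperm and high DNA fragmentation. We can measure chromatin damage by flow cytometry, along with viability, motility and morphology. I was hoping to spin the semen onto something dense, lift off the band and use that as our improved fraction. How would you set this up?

You need a density that falls between the good and damaged cells. In horses, both float on 40% iodixanol, so a band caught there remains mixed. They part at about 30% (1.163 g/ml), with dead and fragmented sperm sinking. Those values rest on limited stallion evidence, so recalibrate them for your jacks.

1. Spin aliquots over single layers of 20–60% iodixanol. Choose as your cushion the lowest concentration at which sperm passage levels off.
2. Test lighter layers to find one that floats intact sperm while damaged ones sink. This matters most. Find a still lighter one that intact sperm cannot rise through.
3. Load semen at the separating concentration, between the other two. The horse starting point is 2 ml each of 40%, semen in 30% and 20%, from the bottom upward. Equal volumes of extended semen and 60% stock give 30%.
4. Centrifuge for 20 minutes at 1,000 × g, discard the surface band and recover the upper interface, which is 20%/30% in that recipe.

Run your four assays on every band and the original semen. Fragmentation should be concentrated on the cushion.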